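A toxic protein, made in one nerve pathway from an injected vector, can turn up in the neurons downstream. This looks like protein transfer, but dying terminals may be releasing the vector itself. A control carrying a harmless marker misses that possibility, because its terminals stay intact.

Bacterial secretions are often tested on mammalian cells in the broth that the bacteria grew in. Some unidentified ingredient of MRS broth harms bronchial cells at doses that bile duct cells tolerate, so a borrowed dose exaggerates bacterial toxicity. In both cases, experience with an uninjured system gives false reassurance about an injured one.

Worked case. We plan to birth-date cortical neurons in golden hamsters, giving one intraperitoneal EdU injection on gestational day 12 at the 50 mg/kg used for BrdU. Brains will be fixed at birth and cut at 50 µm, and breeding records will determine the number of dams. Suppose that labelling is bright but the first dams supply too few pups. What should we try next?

Both planning figures come from gentler conditions: the dose from a less toxic compound, and the yield from untreated mothers. An exposure beyond proven tolerance can destroy part of what is being studied. The embryos correspond to the sensitive cell line, and the breeding records to the harmless control. We might therefore blame the breeders for losses that we caused.

In rats, a single EdU injection above about 25 mg/kg can reduce litter size, probably by damaging cells as they go on dividing. At 10 to 25 mg/kg, litters are little affected and neurons remain clearly labelled. That range is only a starting point for hamsters. Before enlarging the order, give a few dams 25 mg/kg and compare live births with vehicle controls, counting lost litters as zero. If litters remain small and staining strong, move towards 10 mg/kg.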